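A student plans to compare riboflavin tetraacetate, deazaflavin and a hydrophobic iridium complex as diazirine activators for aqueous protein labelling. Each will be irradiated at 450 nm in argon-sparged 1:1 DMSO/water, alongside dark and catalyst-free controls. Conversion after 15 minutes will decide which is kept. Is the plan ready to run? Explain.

**Model answer.** Direct photolysis is the obvious worry, but the catalyst-free control accounts for it. The weakness is that diverse candidates are judged under one condition, which rewards those best adapted to it. In fish eggs, for example, two expression plasmids can tie when injected into cytoplasm yet differ severalfold in yolk.

Here the solvent caters to iridium, so a useful organic catalyst could be discarded. Deazaflavin is known to convert DMSO to dimethyl sulfone under light, accelerating its own decomposition. For riboflavin tetraacetate, another photo-oxidant, this is only a suspicion.

The student should also test both organic catalysts at 10 µM in phosphate-buffered saline with just 2% DMSO from stocks, and give those results most weight. If the riboflavin derivative shares the problem, its DMSO-rich sample should show greater loss of absorbance and a sulfone proton signal near 3.1 ppm.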